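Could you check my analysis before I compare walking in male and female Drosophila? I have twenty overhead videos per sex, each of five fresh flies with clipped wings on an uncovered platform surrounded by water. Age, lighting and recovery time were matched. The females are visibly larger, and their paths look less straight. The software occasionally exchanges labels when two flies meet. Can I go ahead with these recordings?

Yes, you can. Body size becomes a concern when a low lid crowds the larger sex more, making confinement look like a sex difference. Your platform is uncovered, so there is no headroom to adjust or test.

Average straightness over the five flies in each video, then compare the twenty male values with the twenty female values using Welch's t-test and a confidence interval. Label exchanges should barely affect these averages, which you can confirm by correcting a few recordings. Report any difference as a sex difference in clipped flies on this platform.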